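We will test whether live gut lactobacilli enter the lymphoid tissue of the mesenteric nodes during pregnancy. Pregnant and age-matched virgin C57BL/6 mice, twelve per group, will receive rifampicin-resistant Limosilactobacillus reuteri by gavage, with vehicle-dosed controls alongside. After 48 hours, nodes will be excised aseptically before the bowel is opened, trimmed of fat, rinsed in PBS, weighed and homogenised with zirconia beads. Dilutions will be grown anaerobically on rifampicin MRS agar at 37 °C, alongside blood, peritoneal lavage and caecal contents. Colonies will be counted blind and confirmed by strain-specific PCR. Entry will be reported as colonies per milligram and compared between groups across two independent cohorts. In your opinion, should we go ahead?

A colony on these plates needs to be the administered strain, and that part looks secure to me. Rifampicin selection, vehicle controls and strain-specific PCR together should exclude resident lactobacilli. Removing nodes before opening the bowel limits spillage, while lavage and blood cultures check for surface contamination and circulating organisms.

Pregnancy could slow gut transit, leaving more bacteria available to cross. The caecal counts should expose a large difference in exposure, although they only approximate conditions in the small intestine, so I would not add anything there.

The denominator is less safe. Pregnancy can change node size, cellularity and fluid content, so equal numbers of bacteria could give different counts per milligram. Trimming errors also matter when the tissue weighs so little. Fortunately, the recorded weights allow total counts to be recovered.

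My larger concern is what the homogenate contains. Mesenteric nodes are embedded in fat containing lymphatics that drain the gut, and trimming and rinsing will leave some of this attached. Live bacteria there, or in the capsule and subcapsular sinus, would produce the same colonies as bacteria within lymphoid tissue, even with sterile blood and lavage. I cannot assume this contribution is equal between groups, because pregnancy alters visceral fat and may alter lymph flow. With sparse counts, a small contaminated remnant could account for the whole difference.

I would go ahead with two changes. First, reserve a node from each mouse for sectioning with an L. reuteri RNA probe and a sinus marker, using the vehicle animals to judge resident background. Second, report total colonies from an anatomically matched set of nodes alongside the per-milligram figure. I am fairly confident that culture alone risks overstating entry. Because sections can miss rare cells and cannot prove viability, positive cultures without localisation should be described only as live bacteria associated with the nodes.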